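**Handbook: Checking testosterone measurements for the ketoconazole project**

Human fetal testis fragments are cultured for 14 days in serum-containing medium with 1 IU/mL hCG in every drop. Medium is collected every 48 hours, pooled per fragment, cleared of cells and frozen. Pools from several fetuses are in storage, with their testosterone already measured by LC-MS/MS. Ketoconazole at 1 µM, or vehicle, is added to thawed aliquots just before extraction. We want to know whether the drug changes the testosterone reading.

Use these pools as they are, and run an ordinary paired interference check. Added hCG is a concern when ketoconazole must lower androgen production in living explants, because stimulation may offset a partial enzyme block. Those cultures need hCG confined to a separate arm. Here the drug is added after the tissue is gone, so there is no synthesis to inhibit and no suppression to mask.

1. Set acceptance limits from the assay's validated precision and allowable bias, so that the results cannot influence the standard.
2. Thaw, mix and divide each pool into matched aliquots. Both conditions then start with the same testosterone concentration.
3. Add ketoconazole to 1 µM in one set and vehicle to the other, with 0.1% DMSO in both. Matching volumes and solvent isolates the drug's effect.
4. Prepare the same pairs in unused medium and in a low-testosterone quality control. These reveal false peaks and interference that a large signal could hide.
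5. Add isotope-labelled internal standard, extract replicates together and inject them in random order. This limits bias from extraction losses and drift.
6. Calculate percentage bias for each pool as 100 × (mean with drug/mean with vehicle − 1). Pairing removes differences between fetuses.
7. Inspect peak shapes, ion ratios and internal standard areas, since an acceptable concentration can conceal lost signal. Accept the assay if all limits are met. Otherwise, improve the cleanup or separation and repeat.

Agreement between aliquots means that the drug does not measurably disturb the assay, and the cultures need no repeating. It says nothing about inhibition in tissue. Findings on hCG masking are limited and vary between labs, so anyone moving on to dose live explants in this medium should first test vehicle and ketoconazole with and without hCG.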